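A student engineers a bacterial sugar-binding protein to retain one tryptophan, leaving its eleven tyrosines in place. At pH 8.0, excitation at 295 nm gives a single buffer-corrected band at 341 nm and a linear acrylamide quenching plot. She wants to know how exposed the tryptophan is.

**1. What is the usual reading, and why is it unsafe?**

Most would report a partly exposed tryptophan, assuming nothing else is excited. However, a protein tyrosine with its pKa lowered to 8 is half ionized here. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, so it can disguise a buried tryptophan while leaving one band and a linear plot.

**2. What should she measure first?**

She should measure a tryptophan-free variant at identical concentration, pH and settings. If it barely emits, the usual reading stands. Otherwise, she should titrate its 295 nm absorbance alongside free tyrosine. A rise near pH 8 supports tyrosinate, provided impurities and unfolding are excluded.

**3. How can she study the site if the variant emits?**

She should incorporate 7-azatryptophan using a tryptophan auxotroph, excite at 310 nm and detect near 380 nm. Unlabelled protein must be dark, and labelled protein must bind sugar normally. An anisotropy correlation time near 1 ns then indicates mobility, which suggests exposure without proving it.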